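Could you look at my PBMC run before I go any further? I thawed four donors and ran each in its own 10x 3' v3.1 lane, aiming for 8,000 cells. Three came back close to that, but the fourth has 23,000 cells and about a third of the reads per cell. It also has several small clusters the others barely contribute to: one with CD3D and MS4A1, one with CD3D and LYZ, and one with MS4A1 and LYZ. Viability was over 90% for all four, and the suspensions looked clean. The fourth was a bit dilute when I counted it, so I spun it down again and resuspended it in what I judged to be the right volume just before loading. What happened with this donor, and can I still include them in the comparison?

The fourth lane was almost certainly overloaded, and those clusters are T/B, T/monocyte and B/monocyte doublets. Resuspending without recounting probably left the cells about three times too concentrated, spreading the same reads over more cells. At roughly 0.8% per 1,000 recovered cells, expect about 18% doublets, versus 6% in the others.

You can very likely keep the donor:

1. Check the barcode rank plot. A clear knee near 23,000 supports overloading. If many called cells have very few UMIs, tighten cell calling first.
2. Run scDblFinder on each lane separately, letting the expected rate scale with cell number. Remove flagged cells and remaining mixed clusters. Some same-type doublets will survive.
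3. Set QC thresholds per donor, since a shared gene cutoff would penalize the shallower cells.
4. Sequence that library further if saturation is low and you need subtle expression differences. Existing depth will probably do for broad cell types.
5. Compare using pseudobulk counts per donor and cell type, with and without donor four.

If your conclusions depend on that donor, downsample to matched depth, and rerun another vial if doubt remains. Next time, recount after the final resuspension. Pooling donors across lanes and separating them by genotype also stops a lane problem from becoming a donor effect.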